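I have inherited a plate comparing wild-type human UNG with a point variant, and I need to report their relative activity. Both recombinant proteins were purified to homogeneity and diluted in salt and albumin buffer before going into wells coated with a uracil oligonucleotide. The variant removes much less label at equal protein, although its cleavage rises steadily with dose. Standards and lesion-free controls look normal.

Could the weak cleavage mean that the substrate is covered? I would suspect that with crude nuclear extract, especially above about 0.5 µg per well, and would include competitor DNA to divert its DNA-binding proteins. These wells received purified enzymes, however, so that mixture of proteins is absent and competitor is unnecessary.

I will convert the signals using the standard curve, omit readings near its plateau, and plot activity against enzyme mass. The ratio of the two slopes is my answer. The variant preparation really is less active under these conditions.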